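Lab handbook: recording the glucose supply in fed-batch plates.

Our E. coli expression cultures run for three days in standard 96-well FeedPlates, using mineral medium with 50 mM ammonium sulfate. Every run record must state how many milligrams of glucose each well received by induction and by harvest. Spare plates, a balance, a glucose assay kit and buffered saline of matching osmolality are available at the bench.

1. Calibrate in the complete medium without cells. Its ammonium roughly halves this plate's measurable release, so even matched saline overstates the supply about twofold.
2. Under run conditions, assay three separate wells per time point. Weigh them, because evaporation concentrates glucose.
3. Fit mass = rate × time + intercept, since release starts with a burst. Exclude values above about 13 mg, where release saturates, and read off your induction and harvest amounts.
4. Recalibrate whenever the medium or plate changes, because formulations differ. One high-release silicone barely responds to ammonium.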